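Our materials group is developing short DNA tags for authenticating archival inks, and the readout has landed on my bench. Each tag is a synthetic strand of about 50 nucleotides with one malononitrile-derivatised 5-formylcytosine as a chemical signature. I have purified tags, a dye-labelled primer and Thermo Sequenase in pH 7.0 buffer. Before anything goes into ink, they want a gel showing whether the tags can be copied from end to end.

Above all, I'll make dGTP four times as concentrated as dATP, at 150 and 37.5 µM, with the other two nucleotides at 75 µM each. The signature's reputation for reading as T suggests adding dATP, yet A incorporation is precisely what makes this enzyme pause there. It also accepts G, which gives cleaner passage. I'll allow two hours at 60 °C without terminators. Evidence across sequences is sparse, so I'll judge each tag by stalled versus complete copies, trimming dATP further if necessary unless new stops appear.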